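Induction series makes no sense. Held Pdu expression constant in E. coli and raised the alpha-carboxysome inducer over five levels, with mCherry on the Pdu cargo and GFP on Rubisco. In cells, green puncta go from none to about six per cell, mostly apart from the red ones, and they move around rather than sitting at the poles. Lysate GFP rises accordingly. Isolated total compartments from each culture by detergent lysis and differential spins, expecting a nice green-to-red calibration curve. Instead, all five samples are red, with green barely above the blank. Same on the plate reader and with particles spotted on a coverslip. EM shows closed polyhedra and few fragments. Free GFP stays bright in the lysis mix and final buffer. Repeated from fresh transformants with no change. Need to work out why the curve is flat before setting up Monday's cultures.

Your isolation is most likely recovering Pdu compartments and discarding the carboxysomes. Detergent lysis with differential spins is essentially the Pdu prep, and each type's standard prep can miss the other despite their similar sizes. The cause is unclear, but Pdu protocols typically pellet at about 20,000 × g, whereas alpha-carboxysomes are usually collected at around 50,000 × g, so I'd look first in the final supernatant. Mobile puncta argue against inclusion bodies, your free GFP control argues against quenching, and the polyhedra on EM could all be Pdu.

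Before Monday, take one highly induced sample through the prep and read both colours in every pellet and supernatant, correcting for volume. Respin the final supernatant at 50,000 × g for 30 minutes, then at 100,000 × g for an hour if needed.

If green comes down and EM shows polyhedra, you have found the loss, though a harder spin alone may not recover both types in proportion. If it is already in the clearing pellet, the carboxysomes are probably trapped with debris or DNA, so add nuclease, sonicate briefly and clear more gently. If it stays largely soluble, the shells may be incomplete or breaking in the lysis mix, so try detergent-free lysis in carboxysome TEMB buffer and check cell sections if that fails.

Keep Monday's induction levels, but split each culture before lysis. Run the standard Pdu prep on one half and the standard carboxysome prep on the other (sonication in TEMB with 10% CelLytic B, clearing, pelleting at 47,000 × g, then a 10 to 50% sucrose gradient). Read both colours in both preps, expecting green to rise in the carboxysome one. Put carboxysome-only and Pdu-only cultures through both, separately and mixed, to measure recovery of each in your E. coli. Correct the curve for recovery, or calibrate from imaging the cells.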